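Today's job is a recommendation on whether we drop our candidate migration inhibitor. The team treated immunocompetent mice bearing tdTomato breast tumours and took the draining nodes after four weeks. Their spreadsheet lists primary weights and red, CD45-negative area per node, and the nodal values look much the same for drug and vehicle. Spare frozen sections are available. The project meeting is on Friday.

I cannot judge the compound from that column. Follicular dendritic cells pick up tdTomato from the primary regardless of spread, and a CD45-negative filter keeps them. That shared background could make a working drug look useless.

I will have the spares stained for CD21/35 and IgD, mask the red meshwork on CD21/35-bright networks in follicles, and rescore blind for intact, nucleated, reporter-filled cells carrying neither marker. Then I will compare arms at matched primary weights, so that slower growth cannot pose as less spread. My recommendation waits for those numbers.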